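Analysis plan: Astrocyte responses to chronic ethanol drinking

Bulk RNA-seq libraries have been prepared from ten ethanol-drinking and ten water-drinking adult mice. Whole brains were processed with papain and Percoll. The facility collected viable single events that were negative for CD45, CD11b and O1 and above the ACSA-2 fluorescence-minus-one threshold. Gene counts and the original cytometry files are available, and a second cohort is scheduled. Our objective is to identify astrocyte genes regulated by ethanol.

Sort composition will be assessed before differential expression. The gate used includes ACSA-2-intermediate events, so we expect neuronal as well as endothelial RNA. The exclusion antibodies target neither source, and fragments can pass a viability gate even when neurons themselves die.

In each cytometry file, we will separate high from intermediate events, guided by their differing forward and side scatter. We will then calculate, within the collection gate:

Intermediate fraction = intermediate events / (intermediate events + high events).

This fraction will be plotted against drinking group and against log2 transcripts per million for neuronal markers (Snap25, Syt1, Tubb3) and endothelial markers (Pecam1, Tie1). If it tracks either group or markers, changes in neuronal and vascular genes will be reported as possible composition effects requiring independent validation. The fraction counts events and will not be presented as a percentage of contaminating RNA.

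The second cohort will be sorted for ACSA-2-high cells only, after a qPCR pilot confirms that both marker sets are very low. Candidates that disappear will be examined by in situ hybridization, since strict gating can also remove dim astrocytes.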